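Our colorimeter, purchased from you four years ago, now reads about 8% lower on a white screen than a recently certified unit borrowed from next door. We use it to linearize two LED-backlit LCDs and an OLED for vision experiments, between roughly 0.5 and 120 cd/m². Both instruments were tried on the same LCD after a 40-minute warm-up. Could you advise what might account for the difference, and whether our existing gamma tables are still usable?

Your gamma tables are probably still usable, because a constant percentage error cancels in linearization, although absolute luminances would be off. The likeliest causes are filter aging and spectral mismatch with the LED backlight.

Clean the optics, select the correct display setting on both instruments and redo any dark calibration. Then compare them at the same spot on about ten gray levels from 0.5 to 120 cd/m², plus red, green and blue, on each display. Keep the OLED patch small and fixed in size.

If the gray ratio holds within about 2%, keep the tables and rescale luminances for each display (about 1.09 for that LCD). Ratios varying by color or display suggest spectral mismatch. If the ratio varies with level, rebuild the tables using the certified unit. After four years, we'd recommend recalibration either way.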